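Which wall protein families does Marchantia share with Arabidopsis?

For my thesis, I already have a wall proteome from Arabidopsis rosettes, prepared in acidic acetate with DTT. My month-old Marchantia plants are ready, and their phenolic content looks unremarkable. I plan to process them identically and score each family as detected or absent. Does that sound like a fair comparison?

Best answer: You could wrongly score families as absent because oxidized phenolics hid their proteins. Even with unremarkable phenolic content, Marchantia can turn deep brown in acidic DTT buffer, and a gel filtration column will not rescue it.

Before the thalli enter the blender, supplement the buffer with 10 mM TCEP, an acid-tolerant reducing agent, together with 20 mM DTT and around 1% polyvinylpolypyrrolidone. Correct the pH to 4.6. Whether this increases identifications remains unmeasured, so verify pale extracts and sharp gel bands, and still report missing families as undetected.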